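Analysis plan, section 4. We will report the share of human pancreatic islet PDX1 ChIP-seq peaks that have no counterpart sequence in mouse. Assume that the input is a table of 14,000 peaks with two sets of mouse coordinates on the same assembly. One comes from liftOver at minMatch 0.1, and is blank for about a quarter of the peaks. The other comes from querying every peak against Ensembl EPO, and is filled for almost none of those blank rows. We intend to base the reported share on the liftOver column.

Count the liftOver failures, divide by 14,000, and report the result as the non-alignable fraction. That calculation overstates the fraction when an independently built multispecies alignment can place many of the peaks that liftOver misses. Here the table already includes such an alignment, EPO, and it places almost none of them. Requiring both sources to fail would therefore select practically the same peaks. The methods section will state the liftOver setting and the agreement with EPO, and the analysis will proceed on the liftOver column as intended.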